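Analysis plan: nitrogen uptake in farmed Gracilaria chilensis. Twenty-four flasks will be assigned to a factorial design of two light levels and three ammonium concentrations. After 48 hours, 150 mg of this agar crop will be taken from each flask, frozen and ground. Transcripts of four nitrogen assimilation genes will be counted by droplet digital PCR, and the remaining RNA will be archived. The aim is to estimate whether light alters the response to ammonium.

Frozen powder will be lysed immediately in guanidine buffer, cleared by centrifugation, mixed with an equal volume of ethanol and purified on silica columns, followed by DNase treatment. Polysaccharide content alone does not justify CTAB/lithium chloride or a specialist kit. CTAB chiefly helps with phenolic-rich brown seaweeds, whereas in agar producers it can be expected to recover about a quarter as much RNA or less, usually with poorer integrity. Because supporting evidence is limited, triplicate extractions from one powder batch must first show adequate yield and 28S/18S ratios of at least 1.0.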